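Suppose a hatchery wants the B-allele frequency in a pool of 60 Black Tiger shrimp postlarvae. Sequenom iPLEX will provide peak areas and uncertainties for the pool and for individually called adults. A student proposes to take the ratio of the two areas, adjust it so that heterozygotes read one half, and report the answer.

1. What would that quick answer get wrong?

It could carry avoidable scatter and report an absent allele, because homozygotes can read far from 0 and 1.

2. What should precede the ratio?

Subtract each peak's uncertainty from its area in every sample, drop weak assays and zero any negatives. Homozygote clusters can tighten substantially, while heterozygotes scarcely shift.

3. How does the resulting proportion become a frequency?

Homozygote offsets can survive both subtraction and centring the heterozygotes. Assign the adults' AA, AB and BB means frequencies of 0, 0.5 and 1, and interpolate the pool between them.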